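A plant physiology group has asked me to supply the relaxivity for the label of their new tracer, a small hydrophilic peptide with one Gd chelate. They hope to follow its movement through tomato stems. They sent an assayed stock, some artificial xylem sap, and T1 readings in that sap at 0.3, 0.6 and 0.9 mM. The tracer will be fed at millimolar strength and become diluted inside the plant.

One number may not serve both the feed and the diluted tracer. Peptides can cluster and rotate more slowly when concentrated, perhaps doubling r1, and three close points could conceal that. Support for this is slim, so I should check in their sap. I will measure eight levels across 0.02–2 mM Gd, repeating plain sap and the most dilute samples. Each level gets its own r1, calculated as (1/T1 − 1/T1 of sap) divided by concentration. If those match within uncertainty, the label gets one value. Otherwise, it gets a table by concentration.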